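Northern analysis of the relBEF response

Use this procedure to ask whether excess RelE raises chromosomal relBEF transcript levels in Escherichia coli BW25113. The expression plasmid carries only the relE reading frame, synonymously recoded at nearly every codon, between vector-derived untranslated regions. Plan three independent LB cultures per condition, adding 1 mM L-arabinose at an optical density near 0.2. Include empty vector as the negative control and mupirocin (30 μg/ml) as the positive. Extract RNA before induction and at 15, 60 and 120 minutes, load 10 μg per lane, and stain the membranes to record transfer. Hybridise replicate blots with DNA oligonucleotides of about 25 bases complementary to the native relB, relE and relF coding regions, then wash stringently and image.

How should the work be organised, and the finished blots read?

Picture the cell as arabinose arrives. Within minutes it makes abundant plasmid message, and RelE overwhelms RelB and starts cutting translated RNA. Growth stalls, RelB is degraded with little replacement, and the high RelE to RelB ratio releases the chromosomal promoter. Transcription can continue, and BW25113 cannot consume the arabinose, so the stimulus should persist. Meanwhile, empty-vector cells keep growing and may be slowing by 120 minutes, making the earlier comparisons cleanest.

Could your relE probe mistake plasmid RNA for chromosomal RNA? Recoding nearly every codon puts roughly seven or eight mismatches across 25 bases, leaving very short matching runs. Even an abundant transcript should not retain that probe after stringent washing. Check the chosen oligo against the construct when ordering it. The relB and relF probes have no plasmid counterpart and provide independent confirmation.

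The newly made chromosomal message also encounters RelE on ribosomes and can be cut. To hide induction, destruction would have to offset increased synthesis across all three probed regions. More likely, you will see shorter species and unequal signals between probes. A cell left waiting in a pellet could also activate the operon through starvation, but immediate quenching prevents that.

Go ahead as designed, staggering cultures so that each sample goes straight into cold ethanol–phenol on time. Add mupirocin at the same density as arabinose, and put controls and size markers on each blot. Read both full-length RNA and fragments against stained rRNA, comparing each probe with its own time-zero and matched empty-vector lanes. Expect weak basal signal and a rise with mupirocin and with RelE, probably by 15 minutes. Increased relB and relF signal alongside native relE means that excess RELE raises chromosomal relBEF transcript levels, even if much of that RNA is cleaved.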